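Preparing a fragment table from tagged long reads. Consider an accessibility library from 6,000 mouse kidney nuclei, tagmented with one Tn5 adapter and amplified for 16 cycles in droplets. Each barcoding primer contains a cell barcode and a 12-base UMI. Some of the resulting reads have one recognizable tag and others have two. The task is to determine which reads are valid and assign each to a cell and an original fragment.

A hasty analysis would label reads with the same UMI at both ends as artifacts, and so lose about half the usable library. Such reads normally make up most of the dual-barcode class, even after 16 cycles. They probably arise when a strand's complementary adapters form a brief hairpin and its 3′ end copies its own tag. Their share may vary with primer concentration, fragment length and cycling, so determine it for each library.

1. Extract both tags and reverse-complement one. Correct the cell barcodes against each other, and set aside irreconcilable pairs.
2. Calculate the edit distance between the UMIs, both as observed and after shuffling within cells.
3. Place a cutoff between the near-zero peak and the broad peak around 7–8, admitting few shuffled pairs.
4. Retain matched, unmatched and single-barcode reads. Apply mutual UMI correction only to the matched class.
5. Merge duplicates by cell barcode and insertion coordinates, since one fragment may acquire several UMIs.

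Valid matched reads show diverse UMIs and align once. An insert followed by its own reverse complement is a separate product and is an artifact.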